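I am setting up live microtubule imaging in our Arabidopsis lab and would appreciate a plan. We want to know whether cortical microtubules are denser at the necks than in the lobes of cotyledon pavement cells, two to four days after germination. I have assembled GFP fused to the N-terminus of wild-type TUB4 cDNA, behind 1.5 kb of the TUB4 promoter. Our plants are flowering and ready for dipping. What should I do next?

The usual first move is to transform with the construct you have and select well-labelled lines, and here that is right. This fusion causes trouble in roots, where it stays cytosolic and where replacing the phosphorylation site Thr166 with alanine gives strong labelling. Your measurements are all in cotyledons. Wild-type GFP-TUB4 incorporates in aerial tissues, so you have no reason to rebuild it.

1. Sequence the plasmid to confirm that GFP is in frame with the complete TUB4 coding region. Keep your promoter, since 1.5 kb is sufficient and 35S-driven expression reduces seedling growth and survival. The cDNA needs no added introns or special linker.
2. Dip the plants and recover about ten independent lines.
3. Examine pavement cells at the ages you intend to study. Choose lines showing sharp filaments against a dim cytosol, and mount the cotyledons gently, because compression can rearrange the arrays.
4. Check that the fluorescence peaks coincide with an independent microtubule label. If some regions look bare, anti-tubulin staining will tell you whether they truly lack microtubules.
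5. Grow the candidates beside untransformed seedlings, and compare cotyledon size and pavement cell shape. Also compare root elongation, skewing and cell-file twisting, which can expose the helical growth that some markers cause and require no fluorescence.
6. Collect short confocal stacks through the outer cell face, using constant settings. Draw lines across necks and lobes by a consistent rule, count the filaments crossing each, and divide by the line's length.
7. Compare necks with lobes within each cell, then summarize the difference for each seedling. Repeat this in more than one transgenic line.

You will probably notice diffuse fluorescence in the roots while screening. That is expected of this fusion and is no reason to discard a plant with clear cotyledon arrays. Go ahead and dip while your plants are ready.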